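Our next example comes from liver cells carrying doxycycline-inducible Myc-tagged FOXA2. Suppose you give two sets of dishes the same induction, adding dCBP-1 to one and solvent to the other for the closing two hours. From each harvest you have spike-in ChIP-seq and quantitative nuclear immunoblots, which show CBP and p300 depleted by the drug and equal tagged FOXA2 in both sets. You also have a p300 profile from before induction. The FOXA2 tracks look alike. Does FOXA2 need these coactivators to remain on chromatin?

Think about when similar tracks would deceive you. Removing CBP/p300 can sometimes increase the output of an inducible transgene, and the additional molecules can make up for each one binding less well. A spike-in cannot correct that. In such a case, you would adjust doxycycline separately in each arm until the protein matched, and then repeat the ChIP.

Now look at what you have. Nuclear FOXA2 was measured in the very harvests used for ChIP, and it was equal. There is no surplus protein to conceal anything, so you keep your doses and analyse these libraries in the ordinary way.

First, scale the samples using the spike-in and check that the replicates agree. Your blots have already established that the drug worked in these cells.

Second, use the profile taken before induction to sort the FOXA2 sites into those with plenty of p300 and those with little. You do this because a loss confined to coactivator-rich enhancers could disappear in a genome-wide average.

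Third, count reads over the same regions in both conditions and calculate the ratio of drug to solvent, with its uncertainty, for each group. Base your judgement on that signal. The number of called peaks depends on thresholds, and it can even grow when a protein drifts away from its preferred sites.

Fourth, seek support from a different perturbation, such as a catalytic inhibitor. That is a new treatment, so it gets its own FOXA2 blot.

If the ratios sit close to one, including at the p300-rich sites, take the result at face value. CBP and p300 are largely dispensable for maintaining FOXA2 occupancy over these two hours. Keep the time window in your conclusion, because you have not tested how FOXA2 first reached those sites or what would happen after days without the coactivators.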